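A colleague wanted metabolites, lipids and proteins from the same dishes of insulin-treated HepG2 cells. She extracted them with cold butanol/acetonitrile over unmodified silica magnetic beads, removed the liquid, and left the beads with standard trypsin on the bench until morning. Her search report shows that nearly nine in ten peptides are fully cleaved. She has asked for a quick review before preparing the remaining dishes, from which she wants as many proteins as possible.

Approving this would mistake well-cut peptides for good recovery. Cleavage statistics ignore protein left on the beads, so the cleanest-looking digest can identify the fewest proteins. Expect roughly a quarter more with heat-stable rapid trypsin.

She should resuspend beads carrying 100 µg of protein in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide, add rapid trypsin at 1:10 enzyme:protein, and shake at 1,000 rpm and 60 °C for 40 minutes. Evidence is limited, so she should compare about four equal-input replicates per protocol, ranking them by identifications.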